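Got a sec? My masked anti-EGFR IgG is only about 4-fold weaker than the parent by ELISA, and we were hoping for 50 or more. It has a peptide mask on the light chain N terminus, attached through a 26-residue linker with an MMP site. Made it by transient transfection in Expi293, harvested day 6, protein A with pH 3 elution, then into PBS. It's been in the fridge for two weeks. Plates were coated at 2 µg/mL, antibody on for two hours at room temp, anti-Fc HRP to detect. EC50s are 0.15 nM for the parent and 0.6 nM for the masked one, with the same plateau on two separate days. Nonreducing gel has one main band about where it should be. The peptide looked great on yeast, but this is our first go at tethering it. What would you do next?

I'd run a reducing gel first, because my best bet is that some of the linker has already been cut. Just 2% unmasked material caps your shift near 50-fold, and a nonreducing gel can easily hide the loss of a few kDa. Load the parent, the masked prep and an MMP-digested sample side by side, and put all three in your next ELISA.

These are the causes I'd consider, in order:

1. The linker was clipped in culture or storage. 293T cells make several MMPs and Expi293 may too, though how much gets cut varies, so check your prep. Look for a light chain band near the parent's size. About a quarter clipped could explain your result and should be visible, but use reduced, deglycosylated LC-MS to catch smaller amounts. If it's there, harvest on day 3 or 4 with viability above 90%, keep everything cold, add EDTA and protease inhibitors to the clarified medium, and neutralize the eluate immediately. Polish by SEC and freeze aliquots at -80 °C. If it's already cut at harvest, try a nontoxic dose of the MMP inhibitor marimastat from transfection onward, expecting only partial protection. Persistent clipping calls for a different substrate or host, such as CHO or MMP knockout cells, tested at small scale first.

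2. The ELISA is understating the masking. Dense antigen and a long incubation trap the IgG whenever a mask opens, and the parent's 0.15 nM may be the assay's floor. Try coating at 0.2 to 0.5 µg/mL with a 30 minute incubation, or compare binding on EGFR-positive cells at 4 °C. A bigger shift would mean your molecule is better than it looks.

3. The mask works poorly when tethered. Avidity on yeast can flatter a weak peptide, and the linker may position it badly. If the chain is intact and the shift stays small across assays, try linkers of roughly 15 and 35 residues, the heavy chain N terminus, and two or three other hits. Affinity maturation is the fallback.

I'd also start a version with a noncleavable linker of the same length now. If it masks well, cleavage is your problem, and you'll need that control later anyway. For any design, check that digestion restores parent-like binding.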